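A hasty reader, seeing the inhibitor CLR01 barely outperform its inactive analogue CLR03, might call it nonspecific. But at higher doses CLR03 harms serum-free fibroblasts, for unknown reasons, lowering any signal that needs healthy cells. Any comparator that moves the readout the same way as the treatment can disguise a real effect.

**Exercise**

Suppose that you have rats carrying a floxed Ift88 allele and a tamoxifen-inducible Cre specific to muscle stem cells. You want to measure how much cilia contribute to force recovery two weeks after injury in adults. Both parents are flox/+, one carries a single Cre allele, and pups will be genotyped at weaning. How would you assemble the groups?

**Solution**

The cross offers a plentiful comparator that is itself partly treated, and a partly treated baseline may shift towards the treatment. Cre-positive flox/+ rats correspond to CLR03, and force to the cell signal. If their missing allele slows repair, the knockouts will look better by comparison, and you will undervalue cilia.

In adult mouse muscle stem cells, one deleted Ift88 allele can be enough to reduce ciliation and regeneration. Heterozygotes there represent partial loss, and using them as controls diminishes the measured effect. The evidence is limited, so in rats this remains a risk to check.

Compare Cre-positive flox/flox animals with Cre-positive +/+ littermates, giving both tamoxifen. Each makes up one eighth of pups, so breed about eight times your group size. Keep Cre-positive heterozygotes as a third treated group. Stain about 20 uninjured fibres from each of at least four rats per genotype, and compare the percentage of stem cells with a ciliary shaft. If one copy is insufficient, heterozygotes should fall below the +/+ controls.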